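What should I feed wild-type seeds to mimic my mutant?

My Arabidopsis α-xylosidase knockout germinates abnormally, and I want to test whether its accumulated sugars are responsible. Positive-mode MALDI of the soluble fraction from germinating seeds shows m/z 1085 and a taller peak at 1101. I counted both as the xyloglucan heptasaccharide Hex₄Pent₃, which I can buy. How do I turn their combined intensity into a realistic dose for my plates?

Establish which compound accumulates before ordering. Your sum treats 1101 as a potassium adduct, but the sodium adduct of oxidized Hex₄Pent₃ lies only 0.021 Da away, unresolved by routine MALDI. Such seeds can contain substantial oxidized sugar, so you might overdose one compound while omitting a major one.

Make a 70% ethanol extract without glycanase, spin it, dry the supernatant and take it up in water. Analyze it by high-resolution negative-mode LC-MS/MS, where metals no longer confuse the assignment. Unmodified sugar gives 1061.341, and oxidized sugar gives 1077.336. Fragment the latter and look for 941. Losing 136 Da instead of the normal 120 Da puts the oxygen on the reducing-end residue. Carry some unmodified standard through the extraction to see whether handling creates it.

Base your dose on the 1061 peak calibrated against that standard. The oxidized form may respond more strongly and needs its own calibration. Its biological role is unknown, so if it is present, feeding the purchased sugar tests only part of your hypothesis.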